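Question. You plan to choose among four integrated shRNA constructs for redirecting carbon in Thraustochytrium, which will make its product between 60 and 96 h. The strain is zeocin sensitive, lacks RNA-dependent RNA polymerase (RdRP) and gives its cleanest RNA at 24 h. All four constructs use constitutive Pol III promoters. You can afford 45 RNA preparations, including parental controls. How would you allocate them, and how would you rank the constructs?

Model answer. The intervention runs continuously, and the easiest time to measure it comes long before the time when it must work. Prolonged or repeated challenges often lose force, probably because the system adjusts. In psychology, for instance, successive mood clips can keep changing how people say they feel while their influence on choices dwindles, for unknown reasons.

Here an active promoter could offer similarly false comfort. Spending every preparation at 24 h might give a precise overestimate of repression during production.

That is what happens in Schizochytrium, where knockdown weakens with culture age although the promoter's native transcript holds level, possibly because no RdRP amplifies the signal. Early values there are provisionally discounted by the roughly 20% that an added RdRP restores at 96 h. Thraustochytrium may behave likewise, but needs its own time course.

I would therefore sample three independent transformants per construct, plus three parental cultures, at 24, 60 and 96 h, making 45 preparations. At each time I would calculate knockdown as one minus the ratio of normalised target mRNA in transformant and parent, then rank on the two later times.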